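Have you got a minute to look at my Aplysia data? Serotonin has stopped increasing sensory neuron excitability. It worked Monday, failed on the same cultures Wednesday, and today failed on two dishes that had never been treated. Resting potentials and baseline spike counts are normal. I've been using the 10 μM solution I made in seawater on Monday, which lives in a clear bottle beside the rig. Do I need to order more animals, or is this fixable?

This looks fixable, so hold off on ordering animals. Your serotonin has most likely oxidized, as it does in slightly alkaline seawater at room temperature in the light. Desensitization wouldn't explain the untreated dishes, and your baselines suggest healthy cells.

- Discard Monday's bottle, even if the solution looks clear.
- Make a 10 mM stock in water and freeze single-use aliquots at −20°C, protected from light.
- Dilute 1:1000 in seawater just before applying, and wrap the tube or reservoir in foil. Flush any old solution from the lines.
- Test an untreated dish if you have one, using a 500 ms step that evokes one or two spikes. The same step should give clearly more within a few minutes.

If that works, you have your answer. If not, try another lot of powder, especially if yours has discolored, and check that you used the formula weight for your salt. Then run some dye through to confirm that solution reaches the cells. I'd only suspect the cultures after that.

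Exclude Wednesday's and today's trials as tests of serotonin, since the real concentration is unknown.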